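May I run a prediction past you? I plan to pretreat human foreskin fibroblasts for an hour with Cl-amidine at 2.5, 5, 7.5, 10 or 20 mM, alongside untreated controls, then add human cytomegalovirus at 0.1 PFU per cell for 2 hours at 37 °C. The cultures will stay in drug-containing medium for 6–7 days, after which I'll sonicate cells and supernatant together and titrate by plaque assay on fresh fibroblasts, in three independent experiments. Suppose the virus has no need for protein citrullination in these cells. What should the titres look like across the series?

The final plaque count depends on virus entering fibroblasts, multiplying through successive rounds, and remaining infectious until titration. At 0.1 PFU per cell, only about a tenth of the cells are initially infected, so most of the yield requires a monolayer that stays healthy for nearly a week.

That is where the doses matter. Cl-amidine is normally used on cells at roughly tens to a few hundred micromolar. The proposed 2.5–20 mM is about ten to a hundred times the upper end of that range. Its chloroacetamidine group is an electrophile, and at millimolar levels sustained off-target reaction with cellular thiols is likely. Solvent or salt load could add further stress. Damaged fibroblasts will make little virus whether or not citrullination is needed, and harvesting cells with supernatant cannot recover virus that was never made.

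Drug also travels into the plaque assay. A tenfold dilution could still contain up to 0.25–2 mM, potentially harming the indicator cells just where low titres must be counted. This becomes minor at high dilutions and is secondary to the week-long exposure.

Titres should therefore fall steeply relative to untreated controls, probably already at 2.5 mM, and approach residual inoculum or the detection limit at higher doses. That would mimic antiviral activity without showing any need for citrullination. Check whether micromolar was intended, and use roughly 25–200 µM with matched vehicle and 6–7-day viability measurements on uninfected cells. Approximately flat titres are expected only across non-toxic doses.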